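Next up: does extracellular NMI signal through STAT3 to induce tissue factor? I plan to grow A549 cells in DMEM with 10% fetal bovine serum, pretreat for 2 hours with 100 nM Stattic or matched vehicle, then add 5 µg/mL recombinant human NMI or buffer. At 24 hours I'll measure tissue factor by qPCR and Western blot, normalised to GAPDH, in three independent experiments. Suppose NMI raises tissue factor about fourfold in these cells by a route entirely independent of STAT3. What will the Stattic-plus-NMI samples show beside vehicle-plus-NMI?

The Stattic-plus-NMI samples should look essentially the same as vehicle-plus-NMI, with tissue factor about fourfold above the buffer controls in both. The qPCR and Western blot should agree on that, within the usual scatter of three experiments.

The induction does not pass through STAT3, so a STAT3 inhibitor has nothing in that route to block. Could Stattic lower tissue factor anyway, by damaging the cells? It is a thiol-reactive compound and can be toxic, but a day's exposure generally has to reach the micromolar range to do much harm. At 100 nM I am roughly ten- to a hundredfold below that, and the serum will, if anything, mop up some of the compound. To erase a fourfold rise, the damage would also have to suppress tissue factor much more than GAPDH, since a modest loss of cells is corrected by normalisation.

I therefore expect healthy monolayers, similar GAPDH signals and a ratio of tissue factor between the two NMI-treated groups close to one.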